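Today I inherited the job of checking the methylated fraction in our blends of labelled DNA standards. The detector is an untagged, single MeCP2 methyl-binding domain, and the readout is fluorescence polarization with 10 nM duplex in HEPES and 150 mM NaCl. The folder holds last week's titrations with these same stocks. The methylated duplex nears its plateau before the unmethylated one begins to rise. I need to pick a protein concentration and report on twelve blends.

Is there any reason for me to change the buffer? I would worry with a GST fusion of three MBD1 domains, which can give a big signal with essentially no methylation preference at 150 mM NaCl. The additional domains probably grip DNA electrostatically whatever its methylation. Telling full methylation from hemimethylation with that construct calls for about 400 mM NaCl and 1.5 µM protein, although labs' experiences differ and I would have to verify it.

But I have one domain, and its curves already separate in the buffer I will use. Nonspecific binding is not hiding the preference. More salt would weaken binding that already does the job, so I am staying at 150 mM.

I will fit both curves and use protein near the geometric mean of the two dissociation constants. Then I will prepare standards containing 0, 25, 50, 75 and 100% methylated duplex at constant total DNA, wait 15 minutes, and check linearity. The twelve blends can go on the same plate and be read from that line.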